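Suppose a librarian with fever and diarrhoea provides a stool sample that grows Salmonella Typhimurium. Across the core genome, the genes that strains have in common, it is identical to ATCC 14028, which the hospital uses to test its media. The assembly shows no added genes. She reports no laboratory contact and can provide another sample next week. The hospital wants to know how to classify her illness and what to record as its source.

A hasty report would dismiss her infection as contamination or assert a laboratory exposure, although the match proves neither.

**1. Why is an identical core genome insufficient?**

In the ATCC 14028 lineage, exact matches often come from patients with no known laboratory link, probably because descendants of the strain exist outside laboratories. The lack of added genes decides nothing, as most matching genomes carry no such clue.

**2. What evidence should the hospital collect?**

It should ask every laboratory involved whether it holds the strain and handled it with her sample, and ask her about food, animals and biological waste. Above all, it should have the new sample cultured by a laboratory without the strain. Sequencing the old isolate again cannot exclude earlier contamination.

**3. How should the findings be acted on?**

Regrowth confirmed by sequencing means that the strain is really present and all exposures need investigating. No growth, together with simultaneous handling of the control, warrants suspecting contamination and auditing the batch. No growth otherwise leaves the source unresolved, because she may have stopped shedding. Keep her as a provisional case unless independent evidence indicates contamination.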